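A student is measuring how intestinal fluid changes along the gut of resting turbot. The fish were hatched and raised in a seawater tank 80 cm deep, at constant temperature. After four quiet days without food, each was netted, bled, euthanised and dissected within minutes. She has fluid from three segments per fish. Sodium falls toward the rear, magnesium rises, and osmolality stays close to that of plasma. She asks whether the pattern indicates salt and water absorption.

Most people would compare the segments directly and read the trend as absorption. To see whether that is justified, consider what makes up a sample.

Let R be an ion's resting concentration, S its concentration in seawater, and f the fraction of the sample that is seawater forced in during capture. The measured concentration is

M = (1 − f)R + fS.

The error is therefore M − R = f(S − R). Seawater has more Na⁺ and Cl⁻ than intestinal fluid and less Mg²⁺, so intrusion raises the first two and lowers the third. If f is greatest at the front, mixing alone produces a slope resembling absorption.

That probably happens when fish are dragged up from hundreds of metres, even if they lack a swim bladder. R must then be estimated from animals recovered at habitat temperature, and Na⁺ gives a rough value for f = (M − R)/(S − R).

These turbot, however, have always lived in 80 cm of water and were never towed upward. With no ascent to force seawater in, f is effectively zero and M estimates R. No recovery group or mixing correction is needed, and the ordinary analysis applies.

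1. Use measurements from fluid cleared of solids, with every segment processed alike.
2. Compare each fish's gut osmolality with its plasma. The close agreement here fits a resting state.
3. Calculate the mean and confidence interval for each ion in each segment.
4. Test the effect of segment, including fish as a random effect because each animal supplies three samples.
5. Interpret the changes that the test supports. Falling Na⁺ is consistent with salt uptake, while rising Mg²⁺ is expected as water leaves a poorly absorbed ion behind.

The student can report her measurements as resting values and read the gradient as evidence of absorption along the intestine.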